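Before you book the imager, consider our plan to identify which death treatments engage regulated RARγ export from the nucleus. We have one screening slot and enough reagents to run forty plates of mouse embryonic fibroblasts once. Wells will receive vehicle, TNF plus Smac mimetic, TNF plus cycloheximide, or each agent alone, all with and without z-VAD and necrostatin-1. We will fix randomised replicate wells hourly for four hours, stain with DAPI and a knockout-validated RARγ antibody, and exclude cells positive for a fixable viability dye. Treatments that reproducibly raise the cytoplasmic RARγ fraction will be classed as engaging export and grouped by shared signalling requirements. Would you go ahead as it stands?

The knockout validation establishes that you are staining RARγ, randomisation handles plate position, and the single agents will reveal effects of cycloheximide or Smac mimetic alone. Some dying cells will wash off, but hourly sampling gives you a reasonable chance of catching them beforehand. Shrinkage or degradation of nuclear receptor could raise the cytoplasmic fraction, though compartment areas and integrated intensities from the same images should expose that.

The harder question is how RARγ reaches the cytoplasm. During apoptosis, caspases cleave nuclear pore components and disrupt transport, letting nuclear proteins leak out while the plasma membrane is still intact. Those cells exclude your viability dye, and their nuclei can still look normal with DAPI. A receptor of roughly 50 kDa that exchanges on and off chromatin could plausibly escape this way, and both TNF combinations can activate caspases within four hours.

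The inhibitors cannot resolve this. If z-VAD abolishes the shift, it may have blocked an export signal or simply preserved the pores. Necrostatin-1 would likewise prevent both RIPK1-dependent export and any nuclear damage downstream of RIPK1. Leakage would therefore be reproducible, treatment-specific and inhibitor-sensitive, and your groups could merely recover the known death pathways. An early shift would be suggestive, but cells die asynchronously, and hourly snapshots of different wells cannot show that RARγ moved before the barrier failed. Nothing in the saved images would reliably separate these explanations afterwards.

I would not spend your only run on this design, because it risks classifying leaky nuclei as regulated export. Add a channel for nuclear integrity, such as a soluble NLS-tagged fluorescent protein of similar size with no export signal, and reassign some replicates to matched leptomycin B wells. Then book the imager, and score export only where RARγ leaves nuclei that retain the reporter, with leptomycin sensitivity indicating which responses depend on CRM1.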